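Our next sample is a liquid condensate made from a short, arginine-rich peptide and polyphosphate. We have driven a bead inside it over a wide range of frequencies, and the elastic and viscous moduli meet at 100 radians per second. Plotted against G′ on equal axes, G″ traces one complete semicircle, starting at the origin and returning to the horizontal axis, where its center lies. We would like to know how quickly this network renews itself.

Before taking a reciprocal, remember when that fails. You need a second, faster mode, with a viscosity above roughly a quarter of the network's. Then the crossing can follow conformational motion, and you must fit two components to recover the slow time.

But look at our semicircle. That is the signature of one Maxwell mode. An appreciable second mode would distort the arc or add another, and we see neither. So go ahead in the familiar way. One over 100 radians per second gives a reconfiguration time of ten milliseconds.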